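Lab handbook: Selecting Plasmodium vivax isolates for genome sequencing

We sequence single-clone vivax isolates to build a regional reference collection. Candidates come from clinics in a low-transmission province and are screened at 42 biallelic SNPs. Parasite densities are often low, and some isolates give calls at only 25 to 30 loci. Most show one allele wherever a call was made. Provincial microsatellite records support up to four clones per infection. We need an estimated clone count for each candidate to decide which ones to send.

Incomplete, homozygous profiles from a low-transmission area are the ones that THE REAL McCOIL's categorical method can mistake for highly complex infections when its upper bound is generous. That error would cost us good isolates.

1. Set maxCOI to 4 and the starting value, M0, to 2. The cap follows our independent records and matters most, because homozygosity does not reliably hold estimates down under a cap of 15 or 20. For another province, apply the same rule to its own records.

2. Count the infected, successfully genotyped samples at each locus. The default requirement is 20, and uninfected people who were screened contribute nothing.

3. Record each isolate's fractions of missing, heterozygous and homozygous minor-allele calls. Large estimates with little heterozygosity are suspect, especially when roughly two-fifths of calls are missing or minor alleles outnumber major ones.

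4. Average 1 − p^m − (1 − p)^m over the called loci, using allele frequency p and estimated clone number m. Observed heterozygosity should resemble this value. It assumes unrelated clones, so related clones will give less.

5. Refit with other caps and starting values, and compare every isolate, including those called single-clone. A homozygous isolate that jumps shows an artifact. Raise the cap if isolates reaching it have heterozygosity supporting more clones, since a low cap hides complex infections.

6. Report several caps when local records are lacking. Choosing one from the estimates themselves would be circular.

7. Do not carry a tight cap into high-transmission collections. Even a cap of 20 can there overstate middling counts and understate the highest, creating a false peak. For falciparum, consider varcoding, which divides distinct non-upsA DBLα types by the single-clone control yield, about 45, and tends to undercount. It does not apply to vivax.

The supporting evidence comes from simulations with known maxima, and the cause of the error is unresolved, so always complete step 5 before selecting isolates.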